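When you use solid-phase extraction to collect trace metals along with dissolved organic matter from fresh water, loading at natural pH to protect the complexes can cost you yield. In filtered temperate river water on PPL cartridges, loading at pH 2 recovers more metal than loading at the natural pH of about 8. Expect about twice the copper and nickel, four times the cobalt and tens of times the chromium.

Acidification recovers about four times more organic carbon. The metal gain probably arises because protonated ligands are retained better and bring their metals along, outweighing any dissociation of complexes. Bulk carbon retention alone does not explain the much larger chromium gain. Acid might also create extractable metal by releasing it from colloids or changing chromium speciation, so higher yield does not show that native complexes survived.

For higher yield from river water:

1. Acidify 0.7 µm filtered water to pH 2 with trace-metal-grade HCl, load 500 mL on 200 mg of PPL, and elute with about 1 mL of methanol. Recovery remains partial, at about a third of the carbon and roughly a tenth or less of the total copper and cobalt.
2. Check one representative water in replicate at both pH 2 and natural pH, comparing yields for each element. Correct with blanks at each pH, since chromium blanks can be substantial.
3. Report the result as metal extractable by PPL at pH 2. If organic binding matters, also extract acidified organic-free water and the acidified sample, each with and without inorganic metal spikes. Spike retention in the first means PPL captures inorganic metal, while retention only in the second suggests that binding can form after acidification.

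The gain holds for temperate river water in summer, with about 400 µmol/L dissolved organic carbon. Acid can also lower the recovery of copper complexes. Check first in naturally acidic, humic, low-carbon or polluted waters, and don't assume that the gain carries over to other sorbents or to metals such as iron.

Natural pH is still right for copper and nickel in mid-estuarine water of salinity about 17–18, where it recovers as much or more, although estuarine cobalt still favours acid. Check first in seawater. Salt is a possible reason for the difference from rivers but not an established one, as organic matter sources and metal levels also change seaward. Extracting one river water with and without metal-free sea salts, at both pH values, will show whether salt alone is enough. Natural pH is also right whenever your target is acid-labile complexes or the fraction extractable at ambient pH.

For more extractable metal from river water, load at pH 2.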